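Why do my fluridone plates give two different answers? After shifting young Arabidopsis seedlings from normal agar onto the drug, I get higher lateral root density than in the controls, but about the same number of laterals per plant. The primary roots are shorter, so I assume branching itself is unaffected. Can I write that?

Not yet. Fluridone increases laterals on the root that was already there and decreases them on root grown afterwards, so equal totals can hide both changes. Counting just the new part would miss the increase.

Mark the tips when you shift the seedlings, or estimate that point from root length at transfer. Image daily, and at about three to four days compare counts above and below the mark with the same regions in solvent controls, giving lengths too. More laterals above the mark is real extra branching that shorter roots cannot explain.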